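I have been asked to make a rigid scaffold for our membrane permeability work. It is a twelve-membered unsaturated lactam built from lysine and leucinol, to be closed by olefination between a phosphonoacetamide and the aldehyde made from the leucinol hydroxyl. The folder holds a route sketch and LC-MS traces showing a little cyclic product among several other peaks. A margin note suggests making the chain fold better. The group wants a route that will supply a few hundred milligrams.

The precursor has two secondary amides, and chains like this tend to close in poor to middling yield. A temporary 2,4-dimethoxybenzyl (Dmb) group should help, so my real decision is which nitrogen gets it.

My instinct says the middle of the chain, between lysine and leucinol. But that nitrogen is attached to the aldehyde's α-carbon. Dmb there can stop closure entirely, probably because it blocks attack more than it helps folding. I will put it on the lysine ε-nitrogen, which means installing it before the phosphonoacetyl group. I also want Cbz on the α-amine, since bulkier Boc tends to close less well.

My bench plan is as follows.

1. I stir Nα-Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol at 40 °C overnight, and collect the solid.
2. I acylate the new secondary amine with diethylphosphonoacetyl imidazolide (2 equivalents) and Na₂CO₃ in aqueous dioxane.
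3. I couple leucinol with PyAOP and DIPEA, leaving its hydroxyl free.
4. I oxidize with Dess–Martin periodinane (1.2 equivalents) in dichloromethane for 90 minutes, then wash with thiosulfate and bicarbonate.
5. I add the crude aldehyde over two hours to Zn(OTf)₂ (2.2 equivalents), TMEDA (1.2) and triethylamine (4) in THF, ending near 5 mM, and stir overnight at room temperature.
6. I strip Dmb and Cbz with 9:1 TFA/thioanisole at 50 °C for four hours. Aqueous TFA with triisopropylsilane would leave a stubborn trace of N-benzyl impurity.

I will look for a vinyl coupling near 15 Hz to confirm the E-alkene, and use the mass spectrum to exclude dimer. Lingering aldehyde would make me suspect crowding and recheck where Dmb sits.

The steric explanation is an inference, and direct evidence against the central position is thin. I will close a small portion before committing the batch.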